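Proteins that fail to emerge together from a gel filtration column are easily dismissed as nonbinders. Yet partners joined by opposite charges can separate during the run, because salt screens their attraction while the column dilutes them.

Dark cells in a chemically cleared rice leaf are likewise easily scored as negative. Their fluorescent protein may have been bright in life, its signal lost during processing, possibly because too little fixative got in. Both procedures create the absence that they seem to reveal.

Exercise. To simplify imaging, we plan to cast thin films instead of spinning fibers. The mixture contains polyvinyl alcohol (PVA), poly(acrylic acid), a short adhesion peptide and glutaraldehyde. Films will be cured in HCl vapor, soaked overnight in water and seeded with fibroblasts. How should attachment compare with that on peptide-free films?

Solution. Something unsecured must again endure prolonged processing. The soak corresponds to the column or clearing bath, and the peptide to the vanished partner or signal. Suspect a smaller benefit than the peptide could give, perhaps none, although films may leak more slowly than fibers.

In electrospun fibers of this composition, starting with water or medium leaches the peptide and leaves adhesion at the plain PVA level. Starting with 1 M NaOH retains it, for unknown reasons. Films need their own test. Make some with fluorescent peptide, and give them 12 hours at room temperature in either water or 1 M NaOH (corrosive), followed by a day in water. Measure films and liquids, using pH-matched standards and a dye-only alkali control. Adopt the base-first soak if those films keep more peptide.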